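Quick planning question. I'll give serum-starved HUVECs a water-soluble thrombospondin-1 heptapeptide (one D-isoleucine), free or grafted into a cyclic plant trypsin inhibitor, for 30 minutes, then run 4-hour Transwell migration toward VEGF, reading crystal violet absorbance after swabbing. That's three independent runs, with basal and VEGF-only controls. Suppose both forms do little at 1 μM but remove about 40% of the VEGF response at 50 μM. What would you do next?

Consider what a HUVEC goes through here. Already short of survival signals, it is detached, meets peptide for 30 minutes, then has to settle, grip the membrane and squeeze through a pore. Crystal violet only reports how much cell material ends up underneath, so a cell that died or never attached looks like one that ignored VEGF.

Could injury explain your result? If VEGF gives roughly two to three times basal migration, removing 40% of the increment means losing about 20–27% of the total signal. The peptide would have to disable around a quarter of the cells within four and a half hours. A short, soluble heptapeptide is poorly suited to lysing membranes, and these trypsin inhibitor scaffolds are generally well tolerated. Thrombospondin signalling can trigger endothelial apoptosis, but substantial cell loss usually takes longer, and your VEGF-only cells endure the same starvation and handling. Most cells should still be alive and able to move when you fix them.

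The cell also meets the scaffold, which might inhibit surface proteases involved in movement. However, it has little matrix to digest in a plain Transwell, and the free peptide gives the same effect without any scaffold. The shared sequence is the simpler explanation.

I would read this as modest, real inhibition of migration, with activity retained after grafting. Next I would run both forms at about 1, 3, 10, 25, 50 and 100 μM, since two doses cannot rank their potency. Include a scrambled peptide, the empty scaffold and peptide without VEGF, to learn whether the effect is sequence-specific and whether it extends to basal motility. A parallel live/dead and attachment reading at 4.5 hours is cheap confirmation, and I expect it to be clean. Then compare serum stability, because that is where the graft is most likely to beat the free peptide.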